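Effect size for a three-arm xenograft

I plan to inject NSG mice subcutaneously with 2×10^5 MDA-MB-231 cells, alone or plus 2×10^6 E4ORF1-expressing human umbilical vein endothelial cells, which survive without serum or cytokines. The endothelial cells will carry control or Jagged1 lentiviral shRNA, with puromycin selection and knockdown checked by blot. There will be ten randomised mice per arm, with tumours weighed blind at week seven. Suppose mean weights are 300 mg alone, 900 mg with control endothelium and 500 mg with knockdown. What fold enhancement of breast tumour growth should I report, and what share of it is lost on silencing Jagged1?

Tumour weight includes everything in the graft, so first consider whether the endothelial cells could supply the extra mass themselves. At roughly 2 to 4 picolitres each, two million cells weigh about 4 to 8 mg, around 1% of the 600 mg difference. They would have to expand roughly a hundredfold to account for it. E4ORF1 supports survival through Akt signalling, but it does not make these primary endothelial cells tumorigenic, so their own mass is too small to affect the calculation.

Control endothelium raises mean weight from 300 to 900 mg, which is a 3.0-fold enhancement and a gain of 600 mg. Knockdown endothelium raises it to 500 mg, which is about 1.7-fold and a gain of 200 mg.

The share lost should be calculated from the gain, because the first 300 mg grows without added endothelium. This gives (900 − 500)/(900 − 300), or 67%. Dividing the same 400 mg by 900 gives 44%, which is the fall in total tumour weight. Both endothelial arms undergo transduction and selection, so those steps do not bias their comparison. Confidence intervals for the ratios can be obtained by bootstrapping the individual weights within each arm.

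Report that endothelial co-injection enhanced tumour growth 3.0-fold by weight at week seven, and that silencing endothelial Jagged1 reduced this to 1.7-fold, removing about two-thirds of the enhancement.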